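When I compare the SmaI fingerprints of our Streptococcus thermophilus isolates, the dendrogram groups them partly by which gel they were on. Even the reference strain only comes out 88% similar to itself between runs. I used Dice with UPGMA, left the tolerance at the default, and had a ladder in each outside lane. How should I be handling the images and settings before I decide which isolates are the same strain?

Your reference strain is telling you that variation between gels is being scored as strain differences, most likely because normalisation is inadequate. Two outside ladders cannot correct distortion across the middle. I would fix that before touching the tolerance.

1. Start from the original, unsaturated TIFFs, and process them all with the same background subtraction. Check every ladder band assignment and normalise all gels to one reference system.
2. Analyse only the size range covered by the ladder and resolved on every gel. Exclude fragments below roughly 30 to 50 kb if they are diffuse or sometimes run off.
3. Check band calls by eye, using one rule for doublets and faint bands. With about 15 bands, just two mismatches give roughly 87% similarity. Overlay your reference lanes: shifted bands point to normalisation, while extra or missing bands point to loading, staining or partial digestion.
4. Keep Dice and UPGMA, starting with 1.5% tolerance and 1% optimisation. Choose the smallest tolerance that brings the reference replicates together, ideally at 95% or better, while keeping clearly different strains apart. Then fix it for the whole dataset. If you need much over 2%, rerun the offending gels.
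5. On new gels, put a ladder in every fifth or sixth lane and include the reference strain. Keep the agarose, buffer, temperature and run programme identical, and mix isolates from different sources across gels. Two or three duplicate isolates will give you an independent check on your settings.

Use the dendrogram to shortlist matches, then confirm the important ones in adjacent lanes on one gel. That is also your fallback if the old images will not normalise. Call matching patterns indistinguishable, and treat differences of one to three bands as probably closely related, rather than borrowing an 85 or 90% cutoff. Dairy S. thermophilus strains can be very similar, so where identity really matters, add a second enzyme such as ApaI, CRISPR spacer typing or genome sequencing.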